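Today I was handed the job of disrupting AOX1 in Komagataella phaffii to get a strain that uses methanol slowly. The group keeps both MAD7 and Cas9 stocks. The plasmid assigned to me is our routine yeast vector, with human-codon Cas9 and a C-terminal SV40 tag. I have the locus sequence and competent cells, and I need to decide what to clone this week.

The natural move is to put new guides into the existing vector, and I see no reason to do more. I would hesitate if I were converting it to MAD7, because SV40 can serve that enzyme poorly in this yeast. Then I would compare it with the Set7 localization signal across coding sequences. But my nuclease is Cas9, which works well here with SV40. I will leave the reading frame alone, clone two AOX1 guides, transform, and sequence a handful of colonies to find a frameshift.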